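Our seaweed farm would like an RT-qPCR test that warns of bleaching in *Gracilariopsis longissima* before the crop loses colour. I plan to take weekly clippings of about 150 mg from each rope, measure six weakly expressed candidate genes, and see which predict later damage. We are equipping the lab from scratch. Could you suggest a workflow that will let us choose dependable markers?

Secure the RNA first, because scarce or degraded template can make a useful marker look absent. Although CTAB with lithium chloride is the familiar choice for polysaccharide-rich crops, your species gives several times more RNA, and more intact RNA, with phenol-free guanidine lysis and a silica column. That difference is known, even though its cause is not.

Grind the clippings frozen, use the standard RNeasy Plant Mini kit, and treat with DNase. Check yield and integrity as the seasons change, and rank your markers using only clean, intact extracts from that workflow.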